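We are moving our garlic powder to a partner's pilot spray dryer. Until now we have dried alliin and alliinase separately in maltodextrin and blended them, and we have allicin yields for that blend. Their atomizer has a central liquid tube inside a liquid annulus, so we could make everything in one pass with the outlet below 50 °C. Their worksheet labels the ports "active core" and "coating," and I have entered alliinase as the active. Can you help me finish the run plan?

Enter alliin under "active core" and alliinase under "coating." Gentle drying in maltodextrin does this enzyme little harm, and the bigger danger is making unstable allicin in flight. A droplet's center dries last, so enzyme placed there probably keeps working on alliin that diffuses in. That can waste a fifth of the yield or more, although the size is unconfirmed at pilot scale. Book a short run in each orientation at equal flows, give the powders an hour in water, and compare their allicin with your blend at the same loadings.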